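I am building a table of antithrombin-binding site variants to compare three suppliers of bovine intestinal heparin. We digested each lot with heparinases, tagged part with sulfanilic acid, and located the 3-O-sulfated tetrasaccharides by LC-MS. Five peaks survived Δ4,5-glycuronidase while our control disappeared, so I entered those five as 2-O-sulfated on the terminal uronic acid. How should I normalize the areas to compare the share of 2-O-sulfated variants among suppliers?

Reassign those five peaks before normalizing, because your share could be badly inflated. Glycuronidase often leaves 3-O-sulfated tetrasaccharides intact despite a free terminal 2-OH, even when a control digests. Treat a fresh aliquot with Δ4,5 2-O-sulfatase alone, and look for each peak to shrink as a product 79.96 Da lighter grows at another retention time. Then examine the untagged compounds beside known references. Terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Sum the peaks positive in both tests, divide by the total 3-O-sulfated tetrasaccharide area, and report conflicting cases separately.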